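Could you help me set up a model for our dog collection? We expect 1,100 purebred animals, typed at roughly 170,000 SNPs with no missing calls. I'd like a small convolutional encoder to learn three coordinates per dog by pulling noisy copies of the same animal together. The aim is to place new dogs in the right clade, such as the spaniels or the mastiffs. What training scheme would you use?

Generate the noise mainly by flipping alleles. Setting calls to missing feels safer, but on this task it produces around four times as many mistakes on unseen dogs when used alone, and pushing its ceiling up to 0.99 won't recover the difference.

Whenever you create a copy, sample a new flip probability and a new masking probability, each uniform from near zero to 0.99. At flipped sites, send 0 and 2 to 1, and send 1 to 0 or 2 on a coin toss. Mask afterward, and feed the network a one-hot code with missing as its fourth state. Don't worry that these rates dwarf real genotyping error, because flipping does just as well with a ceiling of 0.99 as with 0.5. With calls as complete as yours, the masking will contribute little at most.

Reserve some dogs, and score their clades by a vote of the three nearest training animals. Do that over several seeds for masking alone, flipping alone and the two together. Adopt flipping as your main augmentation if its lead over masking exceeds the seed variation, and otherwise adopt the best scorer.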